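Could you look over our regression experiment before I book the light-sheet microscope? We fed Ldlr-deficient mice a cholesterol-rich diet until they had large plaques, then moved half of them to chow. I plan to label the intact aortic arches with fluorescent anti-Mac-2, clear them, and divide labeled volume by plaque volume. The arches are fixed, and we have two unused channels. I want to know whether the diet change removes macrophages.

Your diet switch can change which macrophages the antibody sees. Mac-2 marks the galectin-3-positive subset, whose share tends to rise after cholesterol withdrawal. Labeled volume could hold steady while macrophages disappear, even with complete three-dimensional coverage.

Put CD68 and a nuclear dye in your free channels, check that they penetrate the plaques, and use CD68 volume to answer your question. Then report, separately for each mouse, the number of cells carrying both markers divided by the number carrying CD68. If individual cells cannot be resolved, obtain that fraction from sections.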